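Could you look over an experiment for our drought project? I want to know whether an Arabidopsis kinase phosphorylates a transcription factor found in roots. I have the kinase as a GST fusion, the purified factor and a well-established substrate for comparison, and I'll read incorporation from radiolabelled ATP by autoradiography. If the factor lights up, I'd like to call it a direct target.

That call could credit your kinase with activity peculiar to the fusion preparation. Human VRK1 shows the danger: stripped of GST, it radiolabels its established substrate BAF as before, but no longer detectably labels free histone H3. This isn't established for plant kinases, so check yours.

Cut off GST or switch to a His tag. Test that enzyme alongside the fusion on the factor and your established substrate, with equimolar kinase and unsaturated signals. If only the factor's band vanishes, attribute it to the GST preparation. If it persists, report an in vitro substrate.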